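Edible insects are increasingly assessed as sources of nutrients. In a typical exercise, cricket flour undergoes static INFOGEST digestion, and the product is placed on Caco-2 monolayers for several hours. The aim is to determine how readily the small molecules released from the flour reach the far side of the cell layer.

Living cells can still form a leaky sheet. Digest filtered at 10 kDa and diluted tenfold typically leaves MTT normal while resistance plunges, inflating apparent uptake. Use a 3 kDa filter after centrifugation, confirming that the analytes pass. Tenfold dilution is then usually safe, but fivefold must be tested food by food.

This does not hold in every laboratory, so run a pilot. Express final resistance as a fraction of starting resistance, and compare it with medium-only wells. Increase the dilution unless both that fraction and viability reach 80% of control.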